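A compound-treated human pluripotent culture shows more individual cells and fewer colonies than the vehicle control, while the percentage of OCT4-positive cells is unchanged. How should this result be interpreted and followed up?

My first interpretation would be that the compound changes cell adhesion or contractility while the cells remain undifferentiated. ROCK and myosin II inhibitors do this, both loosening colonies and rescuing single cells that would otherwise die. Under sustained ROCK inhibition, human ES cells can even self-renew as separate cells. However, an unchanged OCT4 percentage does not establish pluripotency, because OCT4 lingers in early differentiation, and a percentage can hide substantial cell loss.

I would follow up in this order, with matched seeding density, surface, medium and vehicle, across three independent passages.

1. Count total and viable cells, and image the same fields over 24 to 48 hours. Cells migrating out of colonies indicate scattering, while isolated cells persisting where controls die indicate better survival. Falling numbers with increased cleaved caspase-3 suggest toxicity, and reduced EdU incorporation suggests that cells are failing to divide into colonies.
2. Treat established colonies as well as freshly plated cells, using five or six threefold dilutions. An effect confined to plating points to attachment or survival. Include Y-27632 as a comparator at both 10 and 20 µM, since ES colonies on Matrigel can stay intact at the lower dose. Keep it out of the other wells, where it could mask the effect.
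3. Wash the compound out. Recompaction within two or three days supports a reversible cytoskeletal or adhesion effect, and is the quickest reassuring result.
4. Stain for E-cadherin, F-actin and phosphorylated myosin light chain. Score the fraction of OCT4-positive cells with linear E-cadherin at shared borders, because total E-cadherin can stay unchanged when junctions disappear. Reduced myosin phosphorylation suggests ROCK pathway inhibition, whereas loss of junctional E-cadherin with myosin activity preserved points towards a direct effect on junctions.
5. Measure NANOG, SOX2 and OCT4 intensity per cell, scoring single cells and colonies separately. Falling NANOG with rising brachyury or SNAIL would suggest early differentiation with an epithelial to mesenchymal transition.

If the result remains ambiguous, replate equal numbers of viable cells without compound and count undifferentiated colonies after five to seven days. Any claim that pluripotency is preserved also needs differentiation into all three germ layers. Throughout, report cells per well and the fraction in colonies, using a fixed size threshold, because dispersal alone lowers the colony count.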